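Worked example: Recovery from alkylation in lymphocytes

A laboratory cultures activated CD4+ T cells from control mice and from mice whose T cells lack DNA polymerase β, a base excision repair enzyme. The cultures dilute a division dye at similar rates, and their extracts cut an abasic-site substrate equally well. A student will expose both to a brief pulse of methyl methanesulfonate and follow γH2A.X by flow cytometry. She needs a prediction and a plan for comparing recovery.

Incision is normal in these mutants, which places their defect after the backbone has been cut. That matters because γH2A.X reports signaling at breaks and stressed replication forks. When proliferating T cells lack the cutting enzyme Apex1, they can stain below healthy cells while accumulating abasic sites, plausibly because they make fewer incisions, divide less and die more. Results on that point vary among laboratories, and anyone working with Apex1 should check them with a direct lesion assay.

Here, both cutting and proliferation are preserved. Polymerase β cleans up the cut end and fills the gap, so its absence leaves broken intermediates waiting for repair. The ordinary prediction applies: the treated mutant should show higher or longer-lasting γH2A.X. Proceed with a standard recovery experiment.

1. Prepare treated and untreated cultures from several mice of each genotype. Include naive wild-type cells to show how much staining comes from activation alone.
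2. Apply the same pulse to both genotypes, using a dose that leaves most cells viable. Wash, then sample immediately and at several times over the following hours.
3. Stain for viability, then fix and stain for γH2A.X, cleaved caspase-3 and DNA content. Acquire all samples with the same settings.
4. Gate on live, single, caspase-negative cells, since apoptotic DNA fragmentation can produce intense γH2A.X. Record the excluded fraction separately.
5. At each time, subtract the median intensity of the matching untreated culture from that of the treated culture. Compare these increases between genotypes, with the mouse as the replicate.
6. Repeat the comparison within matched DNA-content gates, because treatment itself can alter cycling.
7. Run an alkaline comet assay on parallel samples, remembering that it detects alkali-labile sites as well as breaks.

If the mutant retains more γH2A.X and longer comet tails during recovery, conclude that it is slower to complete repair.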